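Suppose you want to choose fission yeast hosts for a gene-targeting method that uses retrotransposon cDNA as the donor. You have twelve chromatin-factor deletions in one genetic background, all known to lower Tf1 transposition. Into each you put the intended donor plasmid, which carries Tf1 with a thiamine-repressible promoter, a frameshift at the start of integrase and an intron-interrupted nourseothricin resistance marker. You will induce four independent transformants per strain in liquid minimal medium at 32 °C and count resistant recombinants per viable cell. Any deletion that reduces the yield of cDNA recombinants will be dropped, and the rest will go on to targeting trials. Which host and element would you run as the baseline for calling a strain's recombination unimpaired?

The donor carries a frameshift at the start of integrase, so resistant colonies should come from cDNA recombination. The twelve deletions are known to lower transposition, but that could reflect a defect in integration alone, which would be harmless here. The baseline has to separate those hosts from ones that make or recombine less cDNA.

The frameshift removes the whole integrase protein, along with any help it gives to cDNA production or delivery. Protease and reverse transcriptase lie upstream, so I still expect cDNA, though not necessarily in normal amounts. An intact element would also add true integrations to the colony count. Using it as the reference could therefore make perfectly good hosts look impaired.

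The plasmid supplies homologous sequence as well as transcript, so some cDNA will probably recombine back into it. That limits what the count says about chromosomal targeting, but these are still cDNA recombinants, and the later trials address targeting. The promoter may respond to chromatin changes, and the intron makes resistance depend on splicing. Either could lower the count without affecting recombination itself, but the criterion is yield from this donor, so such a host would be fairly dropped.

Thiamine carried over from precultures delays induction, which equal washing and enough generations in minimal medium should handle. Poor survival at 32 °C is largely covered by counting per viable cell. Liquid growth also lets an early recombinant multiply, but four independent transformants should expose a jackpot. Nourseothricin will select any resistant cell, including one that arose without cDNA, although I expect that background to be small.

I would use the undeleted parent of the same background, carrying the identical integrase-frameshift plasmid, with four transformants induced alongside the deletions. Its median frequency and spread would define unimpaired. My one check would be a reverse-transcriptase-defective version in that parent, to confirm that the baseline sits well above background. I am confident in this comparison, though four cultures will not reliably resolve small reductions.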